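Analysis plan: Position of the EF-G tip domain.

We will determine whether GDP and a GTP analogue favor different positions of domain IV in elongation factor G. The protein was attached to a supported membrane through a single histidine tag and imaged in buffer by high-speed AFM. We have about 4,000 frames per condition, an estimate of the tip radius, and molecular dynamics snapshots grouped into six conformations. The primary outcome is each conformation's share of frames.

We will render snapshots line by line, giving every line an independent Gaussian offset in position, tilt and rotation, generous enough to span our frames' raggedness. These images and their clean partners will train a joint classifier and denoiser. Each experimental frame will receive its state first. Only that state's central structure will then be oriented against the denoised image.

We avoid direct template fitting because tethered molecules move during scanning, and the resulting edges can outweigh domain IV despite a known tip and constrained tilt. Since experimental validation is limited, we will test on distorted held-out trajectories and merge confused states.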